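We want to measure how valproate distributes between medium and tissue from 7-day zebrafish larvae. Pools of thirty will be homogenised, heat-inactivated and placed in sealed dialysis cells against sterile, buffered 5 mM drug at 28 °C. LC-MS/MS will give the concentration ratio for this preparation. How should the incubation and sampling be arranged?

Incubating and then reading once is risky wherever a response can crest and subside. Trypsin-stimulated current in kidney tubules does so, probably through channel breakdown, and late readings come out low. In living larvae, valproate can likewise drop from about 2.5% of a constant bath at one hour to 0.8% overnight, although findings conflict and work on live animals needs its own check.

Such a reversal requires something that removes drug or changes its uptake. Heat-inactivated homogenate has neither active metabolism nor working organs, so diffusion simply carries the drug toward equilibrium.

Use the ordinary endpoint method. Shake triplicate cells for the device's recommended equilibration time, and sample both chambers once. Match the matrices by adding blank homogenate to the buffer samples and buffer to the tissue samples, then divide the tissue-side concentration by the buffer-side concentration.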